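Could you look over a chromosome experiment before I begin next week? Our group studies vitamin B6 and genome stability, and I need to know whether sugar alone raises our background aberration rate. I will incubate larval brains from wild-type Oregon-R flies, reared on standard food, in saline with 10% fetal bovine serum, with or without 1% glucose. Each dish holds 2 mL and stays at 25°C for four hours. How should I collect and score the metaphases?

Most people would reach for 10 µM colchicine for the last 90 minutes, and that is the right choice here. Glucose interferes with this arrest in pyridoxal kinase mutants, where many dividing cells hold on to their spindles and tyrosine is added to reduce the problem. Your flies are all wild type, and their spindles disassemble normally even in 1% glucose. You can leave your medium as it is.

Start the sugar and control dishes together, and pipette in the colchicine after two and a half hours. At four hours, move the brains through hypotonic solution and fixative, then prepare your squashes. Try to score 800 metaphases per condition, drawn from no fewer than eight brains, without knowing which slide is which. Keep the usual eye out for anaphases.

Divide each brain's aberrations by its metaphases, multiply by 100, and compare the two sets of values. Both will probably lie near one aberration per 200 cells. With events that rare, give a confidence interval for the difference so readers can see how large an increase you can exclude.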